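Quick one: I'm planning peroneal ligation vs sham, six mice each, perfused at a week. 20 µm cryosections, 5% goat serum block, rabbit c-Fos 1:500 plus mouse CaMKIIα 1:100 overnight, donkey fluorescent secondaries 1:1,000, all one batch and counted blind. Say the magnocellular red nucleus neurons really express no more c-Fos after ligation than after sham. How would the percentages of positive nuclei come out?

They should come out about the same in the ligated and sham groups, with overlapping values from individual mice and a small difference between the means that could go either way. Neither group need be at zero, since some neurons express c-Fos at baseline. I'd expect a fairly low figure, but the exact percentage will depend on handling before perfusion and on your threshold for calling a nucleus positive.

I did wonder whether background staining could be scored as c-Fos and make the ligated animals look activated. For that to happen, there would have to be more nuclear-looking background in their sections than in the shams'. Your sections share one staining batch, the same block and the same antibody dilutions, and the person counting won't know which is which. The red nucleus is also in the midbrain, far from the inflamed tissue in the leg. Any stray binding or autofluorescence could lift both percentages a little, but it has no evident reason to favour one group.

The reagents don't change that. An anti-mouse secondary can pick up endogenous mouse IgG, but that appears in the CaMKIIα channel, mostly around vessels, while you are reading c-Fos as a nuclear signal with the anti-rabbit secondary. Goat serum is a workable block with donkey secondaries here, because neither of them is directed against goat IgG. Ordinary surgical and anaesthetic induction of c-Fos is shared with the shams and will have subsided well before a week.

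Calculate one percentage per mouse from matched levels of the magnocellular region, comparing the same side in each group, with the side opposite the surgery being the one of most interest. That gives you six values against six, and under your assumption they should show no consistent increase after ligation.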